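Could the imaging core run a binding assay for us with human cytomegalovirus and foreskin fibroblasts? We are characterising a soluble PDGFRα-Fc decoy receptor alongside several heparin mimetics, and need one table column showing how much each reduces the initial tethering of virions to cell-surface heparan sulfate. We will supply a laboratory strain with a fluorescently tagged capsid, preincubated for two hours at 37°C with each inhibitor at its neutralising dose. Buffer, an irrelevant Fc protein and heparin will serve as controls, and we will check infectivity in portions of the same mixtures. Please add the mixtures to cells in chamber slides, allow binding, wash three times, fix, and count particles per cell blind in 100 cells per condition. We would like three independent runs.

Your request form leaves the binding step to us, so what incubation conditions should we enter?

The decoy and the heparin mimetics are expected to act at different steps, and that matters for temperature. The mimetics should compete with heparan sulfate, whereas PDGFRα-Fc occupies the gH/gL/gO trimer that a laboratory strain uses to enter fibroblasts. At 37°C, virions in the buffer control would tether, engage the receptor and enter, leaving fluorescent capsids that no wash could remove. Decoy-coated virions might tether just as well but remain outside, where they could detach. I would then risk reporting an entry block as reduced tethering. Binding in the cold largely removes that problem, because fusion and endocytosis stall while heparan sulfate binding continues.

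Your mixtures will arrive straight from two hours at 37°C, so adding them directly could warm the cells enough to allow some entry. The preincubation itself worries me little, since the buffer control undergoes the same thermal decay. Nor am I concerned about the virus's own Fc-binding proteins, because the irrelevant Fc should reveal their contribution. Your infectivity checks will show that each inhibitor was active, which makes an unchanged particle count interpretable.

The irrelevant Fc cannot, however, mimic a dimeric decoy bridging trimers on neighbouring virions. If that happens, several particles could be counted as one spot, again resembling reduced binding. I don't know that it will, but the images should reveal it. Some receptor engagement may also stabilise attachment even in the cold, so I would read a modest decoy effect cautiously. Strong inhibition by heparin would support the assumption that most of what we count depends on heparan sulfate.

I would enter 60 minutes at 4°C, in equal volumes of HEPES-buffered medium, followed by three ice-cold washes and fixation begun in the cold. Please specify that both slides and mixtures are chilled before they meet, and that we record spot brightness alongside the counts to detect clumping. I am fairly confident this will give you a fair tethering column, and the decoy may well neutralise strongly while changing it very little.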